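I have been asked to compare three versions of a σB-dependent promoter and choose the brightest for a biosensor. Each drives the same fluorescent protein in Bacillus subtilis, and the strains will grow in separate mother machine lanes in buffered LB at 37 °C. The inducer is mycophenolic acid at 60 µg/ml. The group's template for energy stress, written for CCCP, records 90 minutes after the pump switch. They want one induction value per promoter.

Before booking the microscope, I need to know when this inducer finishes acting. CCCP at 40 µM gives half-maximal signal in about 20 minutes and then fades. Mycophenolic acid needs roughly 190 minutes and stays high, probably because it drains energy indirectly through guanine nucleotide depletion. With the template, I would be ranking three signals that had barely left baseline.

I will measure the tubing delay with dye and count time from drug arrival. After establishing steady growth, I will image every 10 minutes for at least 10 hours. For each promoter, I will calculate (mean signal − baseline)/(maximum − baseline) and find where it stays above about 0.9. I expect that around 6–8 hours, but this is an extrapolation from one setup, so my own curves will decide.

Then I will choose four to six frames where all three means are flat, average them for each lineage, and subtract that lineage's pre-stress baseline. Those values give the ranking. DMSO and ΔrsbP controls will test whether the rise reflects energy-stress signalling.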